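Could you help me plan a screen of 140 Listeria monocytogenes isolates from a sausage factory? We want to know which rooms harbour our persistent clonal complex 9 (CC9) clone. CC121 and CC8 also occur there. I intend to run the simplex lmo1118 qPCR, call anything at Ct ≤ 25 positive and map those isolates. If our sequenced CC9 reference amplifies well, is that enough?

No. Near-identical members of a CC9 clone can lack lmo1118, and those test negative however well your reference performs. In an affected clone, they can be roughly a tenth to a third of the isolates, so your map could miss contaminated rooms. Keep every negative as a candidate until it is identified.

Prepare duplicate 10 μL simplex reactions with 1 μL DNA at 5–15 ng/μL, 5 μL 2x master mix and 0.3 μM of each primer and probe. Run 95°C for 2 min, then 40 cycles of 95°C for 3 s and 60°C for 30 s.

Start your local cutoff at Ct < 18. Signals from the wrong complex can pass 25, and the stricter value largely prevents those calls.

Test for CC9, then CC121, then CC8, passing negative and intermediate isolates to each next assay. Check the leftovers with prs/plcA species qPCR. Sequence all unassigned L. monocytogenes, assign complexes by multilocus sequence typing (MLST), and put those matching your clone by whole-genome MLST on the room map alongside the clear CC9 positives.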